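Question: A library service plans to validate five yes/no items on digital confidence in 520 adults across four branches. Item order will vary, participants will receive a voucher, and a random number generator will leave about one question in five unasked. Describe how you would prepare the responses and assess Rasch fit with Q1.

Model answer: Nonresponse linked to low confidence is the familiar danger, but the generator makes these omissions independent of the trait.

The delicate step is passing an incomplete table to a test of expected frequencies. It is tempting to make the best guess for every cell, yet guesses that are individually best are collectively unrealistic, because the minority outcome disappears. Among adults with a three-in-four chance of saying yes, a quarter should say no, and none of the guessed answers would. Q1 would detect the imbalance within score groups, and valid items might be discarded.

I would therefore avoid inserting the likeliest answer for each person and item. Even with random gaps and a fresh fit, it can lead to rejection of a true Rasch model over half the time. I would fit every observed answer by marginal maximum likelihood, expecting Q1 to reject falsely about one time in ten, and cross-check on complete cases. Before dropping an item, I would simulate from the fitted model, delete a fifth of the answers, and repeat the analysis to learn its actual rejection rate.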